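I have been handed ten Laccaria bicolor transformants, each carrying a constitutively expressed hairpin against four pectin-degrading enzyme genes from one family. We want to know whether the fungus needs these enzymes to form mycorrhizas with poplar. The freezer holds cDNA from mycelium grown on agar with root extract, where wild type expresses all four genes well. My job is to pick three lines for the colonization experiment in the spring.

The frozen cDNA is tempting, but it only tells me what the hairpin does on agar. Genes silenced there can escape in roots, or even rise above wild type, possibly because family members regulate one another. Neither a constitutive promoter nor root extract rules that out. I need to choose the lines from measurements in colonized roots.

First I will follow wild type over time in our poplar system and pick an early and an established stage that cover the induction of all four genes, since some may come on late.

Then I will inoculate poplars with all ten candidates, wild type and an empty-vector line, with at least three biological replicates per harvest. Plates will serve only for comparison and for spotting growth defects.

Each target gets its own qPCR assay, as does each untargeted paralog, with primers outside the hairpin fragments. My references must be stable and must not amplify poplar. ΔCq is target Cq minus mean reference Cq. Subtracting the ΔCq of wild type in roots at the same stage gives ΔΔCq, and relative expression is 2^(−ΔΔCq), provided efficiencies are near 100%.

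I will rank lines gene by gene, because an average could hide one overexpressed member. Abundance counts too, as a sharply induced transcript may still be scarce. If the same gene escapes in all ten lines, I must rebuild the construct or limit our claim to the genes it silences.

In the spring I will measure expression again, assay total enzyme activity if I can, and require independent lines to agree. Normal mycorrhizas would not show that the family is dispensable if a member had escaped.

The evidence for such escape comes from a few pathogenic fungi, so I don't know that a mutualist will behave alike. Running the frozen cDNA beside the root samples will let me see.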